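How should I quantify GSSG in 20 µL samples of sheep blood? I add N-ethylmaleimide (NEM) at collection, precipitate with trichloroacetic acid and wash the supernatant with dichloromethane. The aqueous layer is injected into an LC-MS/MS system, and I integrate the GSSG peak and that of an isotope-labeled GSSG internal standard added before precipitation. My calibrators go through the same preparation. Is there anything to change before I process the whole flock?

Most people would plot the analyte-to-internal-standard peak area ratio against calibrator concentration and read the samples from that line. That is the right approach here, and you can keep your dichloromethane wash.

The solvent becomes a problem when GSSG is measured by glutathione reductase cycling and extract makes up much of the reaction. There, dichloromethane takes away about half the rate, probably because some dissolves in the aqueous layer and inhibits the enzyme. Three extractions with five volumes of octanol avoid nearly all of that loss. Your measurement uses chromatography and a mass spectrometer, so there is no reductase to inhibit and no such benefit from switching.

Keep adding NEM immediately, and precipitate promptly so that exposure is not prolonged. Collect the upper aqueous layer, since dichloromethane sinks. Fit your calibration, calculate each concentration from its area ratio and correct for any dilution not shared by the calibrators. Run the ordinary checks of blanks, replicate precision, spike recovery and matrix effects in sheep blood, then go ahead with the flock.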